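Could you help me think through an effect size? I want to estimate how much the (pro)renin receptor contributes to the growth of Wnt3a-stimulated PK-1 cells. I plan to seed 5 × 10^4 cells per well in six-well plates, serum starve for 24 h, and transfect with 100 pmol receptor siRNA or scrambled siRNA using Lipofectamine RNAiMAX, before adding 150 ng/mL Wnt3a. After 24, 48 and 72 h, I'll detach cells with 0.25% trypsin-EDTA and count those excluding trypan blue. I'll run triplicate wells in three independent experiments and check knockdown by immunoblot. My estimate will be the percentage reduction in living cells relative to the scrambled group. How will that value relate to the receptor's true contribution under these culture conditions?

The first thing to consider is whether transfection itself slows growth or blunts the Wnt3a response. Your 100 pmol is roughly 50 nM in a typical 2 mL well, and starved, sparse cells may feel some stress. However, the scrambled group receives the same lipid, RNA dose, starvation and Wnt3a, so a shared proportional loss cancels in the ratio. If transfection costs both groups 15% of their cells, the percentage difference is unchanged. It would have to be severe enough to largely stop growth or abolish Wnt responsiveness to mislead you, which is unlikely with RNAiMAX under ordinary conditions and would show as poor growth in the scrambled wells.

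Sequence-specific off-target effects are not matched by the scrambled RNA and could inflate the reduction. Nothing here suggests that they would dominate, and agreement with a second, independent siRNA would address that possibility.

Knockdown also takes time and leaves some protein behind. Existing receptor must turn over, so the 24 h count will probably show little of the effect. By 48 to 72 h, a good knockdown of roughly 70 to 90% should reveal much of the dependence, although residual receptor will tend to make the estimate conservative. Your immunoblot will show how much remains, but don't scale the result by knockdown efficiency, since growth need not be proportional to receptor level.

I would expect your value to be a fair, probably somewhat low, estimate of the receptor's contribution to viable cell yield under these conditions, with 48 and 72 h being the most informative times. Report it as the percentage reduction in viable cells relative to scrambled siRNA, alongside the knockdown achieved. It includes effects on both survival and division, and covers everything the receptor does in Wnt3a-treated cells. You would need matching wells without Wnt3a only if you wanted to isolate the Wnt-dependent share.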